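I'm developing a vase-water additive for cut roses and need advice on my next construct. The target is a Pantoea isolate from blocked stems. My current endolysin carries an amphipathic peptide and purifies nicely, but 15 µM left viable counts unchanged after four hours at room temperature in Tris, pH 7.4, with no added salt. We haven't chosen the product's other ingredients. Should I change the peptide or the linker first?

Keep both for now, because your assay liquid may be hiding a working protein. Such fusions can fail in salt-free Tris at pH 7.4 yet kill well with a different buffering compound or a modest rise in pH. Whether this applies to Pantoea is uncertain, but checking costs less than recloning.

Prepare 20 mM HEPES and 20 mM Tris at both pH 7.4 and 8.0, measured at your incubation temperature. Add water and pH 6.0 if you can spare protein. Use around a million washed CFU/mL, with a storage-buffer blank beside every treatment. Count neutralized samples at the start and after 1, 3, 6 and 12 hours. Wherever the blank stays viable, compute log10(blank CFU/treated CFU).

Redesign if nothing responds. Otherwise, try 2.5 to 40 µM in the best condition that roses tolerate, and confirm at least 90% killing with three independently grown cultures. Then test real vase water containing flower food and stem debris. Flower foods are usually acidic, so an enzyme needing alkaline conditions could be active yet unsuitable for your product.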